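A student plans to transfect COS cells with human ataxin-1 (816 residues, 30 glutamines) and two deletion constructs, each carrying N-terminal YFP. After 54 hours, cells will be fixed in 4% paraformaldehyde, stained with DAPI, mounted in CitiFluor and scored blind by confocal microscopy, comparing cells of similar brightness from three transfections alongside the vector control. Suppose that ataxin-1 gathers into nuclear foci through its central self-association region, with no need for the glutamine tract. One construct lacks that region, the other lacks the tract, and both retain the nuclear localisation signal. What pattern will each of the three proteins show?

Full-length ataxin-1 will form bright nuclear foci, and so will the construct lacking the glutamine tract. The construct lacking the self-association region will still be nuclear, but will be spread diffusely through the nucleoplasm.

All three proteins retain the nuclear localisation signal, so all will accumulate within the DAPI-stained nucleus. Clustering then depends on the central region, which only the first two possess. Their foci will vary in size and number with expression, which is why cells of similar brightness are compared.

Could YFP create or prevent the foci? It can dimerise weakly, but it would have to override ataxin-1's own interactions to change these patterns. That is unlikely for a tag that stays soluble on its own and sits hundreds of residues from the self-association region. All three constructs also carry it in the same position, so it would not account for foci disappearing with just one deletion. The vector control should show YFP spread evenly through the nucleus and cytoplasm, and the differences between constructs can be attributed to their ataxin-1 sequences.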